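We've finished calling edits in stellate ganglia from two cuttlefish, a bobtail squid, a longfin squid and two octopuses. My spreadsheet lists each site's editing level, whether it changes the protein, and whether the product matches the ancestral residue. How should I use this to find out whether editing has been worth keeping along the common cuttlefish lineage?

Don't filter on the ancestral match, because formerly tolerating G doesn't make editing mere compensation.

Identify ancestral edits without common cuttlefish. Multiply the strong (above 10%) synonymous count by the weak (below 5%) recoding-to-synonymous ratio. Assuming weak sites prefer A, this caps the strong recoding sites preferring A. Unless editability matters, the rest prefer G. Multiply these two classes by background nonsynonymous and synonymous A-to-G rates respectively, then add. Finding significantly fewer cuttlefish substitutions supports adaptation overall.

Groups still disagree about coleoid replacement rates, so rerun with different species, then different ancestral calling rules.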